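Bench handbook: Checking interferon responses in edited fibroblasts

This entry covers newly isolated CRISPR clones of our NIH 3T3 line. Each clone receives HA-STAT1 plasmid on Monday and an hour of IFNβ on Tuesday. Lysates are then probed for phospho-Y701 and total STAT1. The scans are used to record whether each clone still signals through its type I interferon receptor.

1. Include transfected IFNAR1-knockout and parental cells, and give every treated well an untreated partner. Excess STAT1 can become phosphorylated without this receptor, flattening induction and letting defective clones pass.
2. Inspect the knockout lanes first. They may or may not be blank, because this sparsely documented effect varies between laboratories for unexplained reasons. Plasmid-induced type I interferon cannot account for bands there.
3. Pass a clone only if treatment clearly increases its phospho-to-total STAT1 ratio while the knockout stays flat. A band alone shows only that some kinase acted.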